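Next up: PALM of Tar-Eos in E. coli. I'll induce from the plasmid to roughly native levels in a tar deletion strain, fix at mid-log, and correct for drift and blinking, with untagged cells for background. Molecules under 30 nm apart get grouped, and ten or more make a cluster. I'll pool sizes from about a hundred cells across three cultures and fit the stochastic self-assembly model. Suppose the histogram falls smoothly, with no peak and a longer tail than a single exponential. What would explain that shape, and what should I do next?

What I'm counting is photoconverted Eos molecules grouped by proximity. Residual blinking could add small clusters, and the 30 nm rule could merge neighbours, but with blinking correction and a ten-molecule cutoff, neither should create a tail of large arrays.

Could pooling create the shape? Mixing exponentials with different means does lengthen a tail, and plasmid expression varies. But if clusters had a preferred size, I would expect a peak, and erasing it would require that size to differ widely between cells. Individual E. coli normally contain both large polar arrays and small lateral clusters, spanning roughly tens to thousands of receptors. That range should outweigh a roughly two- or threefold variation in expression, so pooling probably only broadens the tail.

My likeliest explanation is stochastic nucleation and growth without a set size. New clusters keep forming, while older ones capture diffusing receptors and persist through divisions, producing the long tail.

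Next I would fit the model with truncation at ten molecules, confirming in the same data that the shape holds in cells grouped by total Tar count. Because a histogram cannot uniquely establish a mechanism, I would then test the spatial prediction that new clusters are depleted near large ones, using cephalexin-elongated cells for more room.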